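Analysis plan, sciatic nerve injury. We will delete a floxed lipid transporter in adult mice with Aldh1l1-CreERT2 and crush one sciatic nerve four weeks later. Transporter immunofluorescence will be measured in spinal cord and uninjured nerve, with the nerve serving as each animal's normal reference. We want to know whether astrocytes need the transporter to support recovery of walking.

The nerve will be analyzed as an outcome, because it may be an unreliable reference. This driver can lower Cav2 in nerves of tumor-bearing mouse tongue, probably through recombination in Schwann cells. That is a reason to check our protein in sciatic nerve.

The reference group will be Cre-negative floxed littermates given identical tamoxifen. Uninjured nerves from both groups will be stained for the transporter, a Schwann cell marker and an axonal marker. We will outline bundles independently of transporter signal, measure background-subtracted intensity within the glial area, and analyze one mean per mouse.

Loss confined to Schwann cells will be taken to mean that they are targeted. If staining is unchanged or axonal signal also falls, we will confirm induction in brain and run deleted-allele PCR on nerve.

Sparing of the nerve would still leave ganglionic glia and liver as candidates. We will therefore report any walking deficit as an effect of deletion in Aldh1l1-expressing cells, reserving a claim about astrocytes for a more selective driver or a local manipulation.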